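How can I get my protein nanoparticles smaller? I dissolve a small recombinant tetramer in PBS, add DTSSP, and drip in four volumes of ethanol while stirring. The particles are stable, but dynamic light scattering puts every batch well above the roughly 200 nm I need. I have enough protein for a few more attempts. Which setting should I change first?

The usual move is to add more DTSSP so that particles are fixed before they grow, but DTSSP present during desolvation can enlarge them as its dose rises. The likely, untested reason is that it permanently bridges clusters that ethanol has crowded together.

Change when you add it. Start with 1 mL of protein at 3 mg/mL in PBS alone, and add 4 mL of ethanol at 1 mL/min and 600 rpm. Pellet at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer. Only then add DTSSP to 5 mM, and stir for an hour at 4 °C. Quench with 30 mM Tris, pH 7.4, for 15 minutes. Pellet at 20,000 × g for 30 minutes at 4 °C and redisperse.

The evidence comes from one protein, so size this batch beside your old recipe in the same buffer. Check protein recovery too. If the unfixed particles redissolve, use the lowest early dose that preserves them.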